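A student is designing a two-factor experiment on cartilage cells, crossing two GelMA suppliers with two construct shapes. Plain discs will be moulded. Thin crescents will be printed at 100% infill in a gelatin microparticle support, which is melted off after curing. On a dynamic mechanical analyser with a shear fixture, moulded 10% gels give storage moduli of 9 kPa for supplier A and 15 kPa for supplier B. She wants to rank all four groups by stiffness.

**Question 1. What ranking should she expect?**

She should expect both moulded groups to lie far above both printed groups. For planning, she divides each cast modulus by 15–20. This puts crescents from A near 0.5 kPa and crescents from B near 0.9 kPa, or softer still. These are order-of-magnitude figures, so the order of the two printed groups is uncertain. Her suppliers differ by less than twofold, while her fabrication routes may differ by more than tenfold. An apparent effect of shape on the cells could therefore be an effect of stiffness.

**Question 2. Why is a small correction inadequate when the infill is 100%?**

Infill specifies the toolpath and cannot guarantee solid gel. Support particles probably lodge throughout the ink and melt away to leave pores, with dilution and weaker curing possibly adding to the loss. Treating the crescent as a slightly watery, slightly porous casting predicts only about threefold softening. The loss belongs to the material, so using an analyser in place of a rheometer does not avoid it.

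**Question 3. How should she establish the real values?**

The planning factor has little evidence behind it beyond one formulation, so she needs her own for each supplier. First, she prints flat test pieces in about three independent batches, notes the extrusion pressure and moulds controls from the same inks. Next, she removes the support and tests everything under identical conditions, such as 37 °C, 1% strain and 0.1 rad/s, making sure nothing slips. She then divides cast G′ by printed G′.

As a cross-check, she finds wet mass over freeze-dried mass after a day at 37 °C in culture medium, since phosphate-buffered saline can exaggerate swelling. A rough doubling in prints fits severe softening. Finally, she repeats the mechanical tests during culture, because vigorous growth can soften constructs within a week.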